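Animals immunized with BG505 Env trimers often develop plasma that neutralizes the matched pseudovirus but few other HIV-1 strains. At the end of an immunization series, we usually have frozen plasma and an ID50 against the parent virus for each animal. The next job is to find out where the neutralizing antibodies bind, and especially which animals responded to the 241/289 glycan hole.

1. Titrate plasma against the parent and separate S241N, P291S and T465N glycan knock-ins. P291S restores glycan 289 but also blocks neighboring C3/V4 antibodies, so even complete escape cannot establish hole specificity.
2. Add mutants lacking glycan 339, 363 or 392, or altered at 357–360 or 396, to expose those neighboring responses.
3. Include known hole antibodies, which should tolerate most C3/V4 changes, and a broadly neutralizing antibody to reveal global sensitivity shifts.
4. Calculate 100 × mutant ID50 / parent ID50. Flag values below 50%, using a lower cutoff if replicates vary nearly twofold.
5. Interpret the losses together, because individual mutations affect several epitopes.
   - S241N loss with C3/V4 mutants tolerated supports the hole. Confirm the footprint, since fusion-peptide antibodies can also be blocked.
   - Loss at 357–360 or 396 means only "C3-region."
   - Additional dependence on glycans 339/392, with S241N tolerated, supports guinea pig-type C3/V4.
   - C3-region and T465N losses, with both other knock-ins tolerated, support C3/465, although T465N's power to separate these sites is unproven.
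6. Record isolated P291S loss as "P291S-sensitive, epitope unresolved," to avoid inflating the hole count.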